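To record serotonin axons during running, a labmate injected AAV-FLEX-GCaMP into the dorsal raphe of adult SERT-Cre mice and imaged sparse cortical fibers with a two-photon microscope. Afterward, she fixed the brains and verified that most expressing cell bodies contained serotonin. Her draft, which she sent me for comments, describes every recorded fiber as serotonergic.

That description needs evidence from the cortex. Some neurons express FLEX constructs without Cre, and a mostly correct set of cell bodies cannot vouch for any particular axon.

She should relocate each imaged field in sections and label GCaMP with anti-GFP, alongside antibodies to serotonin and its transporter. In confocal stacks, at least one of those two markers must run along the GCaMP fiber through successive slices, since a single overlap could be a crossing. She should attribute signals to serotonin axons only where this holds, and present the remainder as unconfirmed.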